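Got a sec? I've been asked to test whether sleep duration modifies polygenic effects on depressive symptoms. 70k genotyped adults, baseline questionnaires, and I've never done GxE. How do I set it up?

Start with one depression polygenic score and test its interaction with sleep in a regression. Your 70,000 is reasonable for that, but thin for a variant-by-variant scan.

- After standard genotype QC, keep unrelated people and analyse ancestry groups separately.
- Build the score with PRS-CS-auto or LDpred2-auto from a large depression GWAS that excludes your cohort, then standardise it.
- Code sleep as short (under 7 hours), reference (7 to under 9) and long (9 or more), because both extremes go with depression. A spline is better if hours are finely recorded.
- Remove sleep items from the symptom total, or sleep will sit on both sides of the model.
- Regress symptoms on score, sleep and their product, adjusting for age, sex, batch and ten principal components. Include each covariate's products with score and sleep, since main effects alone don't control confounding of an interaction.
- Use sandwich standard errors (HC3 in R's sandwich package), and make the joint test of the two score-by-sleep terms your primary result.

Write that plan down before looking, and expect a small effect. Plot the score's slope in each sleep group, then repeat with transformed symptoms and a clinical cutoff, as skewed questionnaire totals can create interactions on their own. Because everything was measured at baseline and depression disturbs sleep, report any finding as an association.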